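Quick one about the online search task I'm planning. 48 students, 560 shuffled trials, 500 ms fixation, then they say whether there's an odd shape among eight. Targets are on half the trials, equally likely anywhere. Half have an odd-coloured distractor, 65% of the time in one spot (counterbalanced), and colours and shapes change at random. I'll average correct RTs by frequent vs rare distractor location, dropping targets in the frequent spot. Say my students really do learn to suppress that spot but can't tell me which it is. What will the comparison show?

The usual version of this task has people report a feature of a target that is always present, so I would check whether the logic survives your present/absent judgement. It needs the colour distractor to compete for attention, and simple detection can reduce that competition. However, your changing shapes and colours encourage searching for any oddity, and an odd colour must be rejected before answering. There should be a cost for suppression to reduce. It does not depend on students being able to name the spot.

Distractor locations also repeat more often at the frequent spot, which can speed responses without lasting learning. That applies to only about a third of those trials, so it should add a little to the effect you have stipulated. Dropping targets at the frequent spot sensibly removes a separate inflation, because those slowed targets would otherwise fall only in the rare condition.

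You should see faster correct responses with the distractor at the frequent location, probably by a few tens of milliseconds as a rough estimate. You have about 182 frequent and 98 rare trials per student before exclusions, which should be ample. Analyse target-present and target-absent trials separately, since the size of the benefit may differ.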